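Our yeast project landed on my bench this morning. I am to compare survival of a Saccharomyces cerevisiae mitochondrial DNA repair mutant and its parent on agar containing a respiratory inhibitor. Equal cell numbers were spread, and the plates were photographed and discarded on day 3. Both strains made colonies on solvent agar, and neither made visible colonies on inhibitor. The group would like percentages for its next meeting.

A cell has to divide many times before I can see its colony. With respiration inhibited, a survivor might be nowhere near that size by day 3, so these photographs cannot establish killing. I'll repeat the plating and wait longer, keeping the cells on inhibitor throughout. Moving them to plain agar after a short dose would only tell me about recovery.

I need spare plates for microscopy on days 3 and 5 and every few days afterward. Enlarging microcolonies of budding cells will mean that I should keep waiting. I have no validated endpoint for these strains, so I'll protect the agar from drying and score both together when the spares become countable.

I'll count solvent plates on day 3, before crowding, and record an early inhibitor count too. For each strain, survival will be 100 × late inhibitor colonies / solvent colonies, including pinpoint colonies, with both reading days stated. Growth that appears only late would suggest tolerance, although I couldn't exclude cells resting until the inhibitor decayed.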